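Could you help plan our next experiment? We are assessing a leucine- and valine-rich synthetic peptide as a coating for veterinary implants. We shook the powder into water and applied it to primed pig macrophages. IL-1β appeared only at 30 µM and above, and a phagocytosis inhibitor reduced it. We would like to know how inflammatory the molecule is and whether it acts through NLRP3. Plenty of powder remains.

Hydrophobic peptides can persist in water as microparticles, which macrophages may engulf and answer with NLRP3 activation. Your data could therefore understate the dissolved molecule's activity while suggesting the wrong mechanism. Blocking phagocytosis cannot settle this, since it can dampen responses to either form.

Start again with powder in neat DMSO. For 1 mM, the volume in µL is 1,000,000 × net mg ÷ molecular weight. Pilot 0.1–10 µM for three hours in serum-free medium, measuring IL-1β and LDH, with a tolerated, matched 1% DMSO. Use a dose on the ascending slope.

View both preparations at 200×. Also spin 100 µL of each stock at 100 × g for five minutes, remove the top 80 µL, and refill the remainder to 100 µL with its solvent. Assay equal volumes against unspun stock. Activity shifting downward is particle-associated.

Then compare sensitivity to 2 µM MCC950, given one hour beforehand, alongside nigericin. Inhibition limited to particulate material implicates the particles.

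This advice rests on candidalysin, with inconsistent findings across laboratories, so verify it in your pig cells.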